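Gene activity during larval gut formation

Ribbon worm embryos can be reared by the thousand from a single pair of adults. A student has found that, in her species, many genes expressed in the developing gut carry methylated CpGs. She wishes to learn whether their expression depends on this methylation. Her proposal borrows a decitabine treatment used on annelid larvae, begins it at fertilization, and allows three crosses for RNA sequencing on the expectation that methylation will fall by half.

Screen several drugs in the actual species and stage before fixing the design. An analog that demethylates one worm's larvae can stop another's first division, and a tolerated one may remove only a few percent of methylation. Test zebularine at 10–100 µM and GSK-3484862 near 5 µM beside decitabine and solvent alone. Quantify CpG methylation by shallow sequencing in three or more crosses, since appearance cannot reveal it. Select the lowest consistently effective dose compatible with gastrulation and basic patterning. Allow roughly 8(s/d)² + 2 crosses, d being the observed mean loss and s the standard deviation of paired differences.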